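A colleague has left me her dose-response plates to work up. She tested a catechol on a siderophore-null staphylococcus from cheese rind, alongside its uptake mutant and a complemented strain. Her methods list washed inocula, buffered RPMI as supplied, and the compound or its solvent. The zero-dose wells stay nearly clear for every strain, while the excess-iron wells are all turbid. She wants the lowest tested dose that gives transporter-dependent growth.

I should analyze the plates as they stand, using zero dose as the reference. I would hesitate if she had enriched the RPMI with casamino acids, because catechol-like material in that digest can supply iron to a parent strain before any compound is added. Low doses could then look useless against an inflated baseline. Her medium contains no digest, though, and the parent's nearly clear wells show that it is not feeding itself some other way. The turbid iron controls tell me that the medium meets the other nutritional needs of all three strains.

At each dose I will remove the matching cell-free blank, since catechols can darken the medium, and then subtract that strain's corrected zero-dose reading. I will plot these gains against concentration with the spread between independent cultures. The answer is the lowest dose at which the parent reproducibly gains, the mutant gains clearly less, and complementation restores the response. I can send her that value and the curves without asking for more experiments.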